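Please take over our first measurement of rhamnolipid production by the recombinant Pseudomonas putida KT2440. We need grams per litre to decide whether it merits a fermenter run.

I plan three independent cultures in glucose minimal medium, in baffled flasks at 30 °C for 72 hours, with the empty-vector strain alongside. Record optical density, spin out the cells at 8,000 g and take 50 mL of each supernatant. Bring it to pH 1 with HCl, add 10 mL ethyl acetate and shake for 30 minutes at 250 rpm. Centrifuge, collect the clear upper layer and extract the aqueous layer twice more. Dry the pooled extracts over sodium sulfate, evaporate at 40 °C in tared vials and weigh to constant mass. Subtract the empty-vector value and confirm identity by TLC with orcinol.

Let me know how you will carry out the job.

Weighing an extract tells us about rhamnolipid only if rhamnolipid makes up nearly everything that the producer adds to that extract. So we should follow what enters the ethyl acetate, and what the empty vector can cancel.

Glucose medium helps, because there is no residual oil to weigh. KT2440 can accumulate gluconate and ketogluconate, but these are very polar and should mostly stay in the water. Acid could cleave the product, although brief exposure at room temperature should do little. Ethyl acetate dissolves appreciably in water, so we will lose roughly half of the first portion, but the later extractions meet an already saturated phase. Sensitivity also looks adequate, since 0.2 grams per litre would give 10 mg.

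The empty vector should cancel ordinary host material well enough for a first, crude titre. But does all the product reach the vial? Going to pH 1 assumes that once rhamnolipid is protonated, extra acid does no harm and whatever leaves the water enters the solvent. That seems safe because a partition has only two phases, and three extractions should exhaust one of them. Yet our supernatant also contains proteins, which could collect between the liquids, and we take only the clear upper layer.

That makes a loss possible, and the rest comes from a limited set of experimental results rather than deduction. At pH 1, this kind of supernatant forms a heavy interphase that persists after centrifugation. Nearly all the rhamnolipid leaves the water, but a third or more can be missing from the solvent, probably trapped in that layer. Extracting the water again cannot retrieve it, so we could understate the titre and wrongly forgo the fermenter run. Near pH 3, the water is stripped just as well and the interphase is slight.

I will therefore adjust each 50 mL to pH 3.0, bringing any overshoot back with NaOH, then extract three times with 10 mL and weigh as you describe. I will check the boundary after each spin and save any substantial interphase, treating it as a warning that the weight is too low.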